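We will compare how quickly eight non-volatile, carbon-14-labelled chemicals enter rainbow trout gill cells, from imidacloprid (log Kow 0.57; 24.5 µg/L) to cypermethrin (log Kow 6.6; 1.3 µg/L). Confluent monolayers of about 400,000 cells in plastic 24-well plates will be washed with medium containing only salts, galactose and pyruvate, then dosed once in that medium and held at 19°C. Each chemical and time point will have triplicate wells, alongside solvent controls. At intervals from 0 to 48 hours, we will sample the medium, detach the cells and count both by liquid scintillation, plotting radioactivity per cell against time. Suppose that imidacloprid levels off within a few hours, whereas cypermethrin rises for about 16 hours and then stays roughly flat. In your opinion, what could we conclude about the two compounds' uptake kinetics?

At log Kow 6.6, cypermethrin will bind strongly to both cells and plastic, and there is no serum to hold it in solution. After a single dose, these sinks could remove most of it from the medium, whereas imidacloprid exposure should stay nearly constant.

That changes what the plateaus mean. Imidacloprid has probably equilibrated within a few hours. Cypermethrin may flatten at 16 hours partly because its supply has dwindled, and under constant exposure it would probably rise higher and for longer. We can say that it approaches its plateau more slowly, but not that it enters more slowly. Even at constant exposure, time to plateau is set by elimination, and cypermethrin may well have the larger uptake constant. Raw counts also reflect the different doses and specific activities.

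The medium samples provide the remedy. Convert counts to concentrations, fit uptake and elimination constants with the measured medium concentration as a changing input, and extract the plastic to check the mass balance. Compare those constants, remembering that they describe total label, including any metabolites.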